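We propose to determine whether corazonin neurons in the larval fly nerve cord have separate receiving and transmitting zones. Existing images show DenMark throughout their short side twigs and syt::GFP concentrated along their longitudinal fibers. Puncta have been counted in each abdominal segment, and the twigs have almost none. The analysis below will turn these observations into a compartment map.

The twigs will initially be classed as having undetermined output. In peptidergic neurons, syt::GFP may travel mainly with dense-core vesicles, so puncta on the longitudinal fibers are no control for detecting clear-vesicle synapses elsewhere.

Our primary analysis will compare nsyb::GFP with corazonin immunostaining, alongside both existing markers, in compartments defined from single-cell membrane tracings. Each compartment will receive separate scores for input, synaptic output and peptide release.

Twigs with DenMark and punctate nsyb::GFP but no corazonin will be provisionally mixed, regardless of syt::GFP. Twigs negative for peptide and both vesicle reporters will be scored as input. Corazonin-rich varicosities will indicate likely peptide release, and dim, even label in primary neurites will be treated as transport.

Because the reporters' selectivity is inferred from just one cell class, conflicting calls will go to serial-section immunogold electron microscopy, including stretches between varicosities. Output will require a dense bar or clustered clear vesicles apposed to a postsynaptic thickening. Peptide-poor twigs are easily missed, so sparse finds will not be taken to mean sparse synapses.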